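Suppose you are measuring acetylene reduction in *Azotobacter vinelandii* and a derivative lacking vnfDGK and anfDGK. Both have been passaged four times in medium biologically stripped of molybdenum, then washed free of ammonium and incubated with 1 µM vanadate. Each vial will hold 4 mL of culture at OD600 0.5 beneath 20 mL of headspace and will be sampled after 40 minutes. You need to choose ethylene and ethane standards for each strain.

The mutant still carries nifDK and the genes for making the vanadium cofactor. It accumulates abundant NifDK, plausibly loaded with FeV-co, so treating it as a negative control can underestimate its output tenfold to a hundredfold.

Calibrate both strains for parent-level activity, roughly 2 nmol ethylene/min/mL at OD600 1, with ethane near 0.6% of ethylene:

Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL.

Your standards should therefore bracket 200 ppm ethylene and 1 ppm ethane. For ethane, inject 500 µL onto Porapak N at 60°C and verify that a 0.3% fraction would be detectable. Take the background from cell-free vials, and include Mo-replete and ΔnifDK cultures.

Before blaming an active mutant on contamination, confirm its deletions by PCR and blot for NifDK, VnfK and VnfG. Measure cellular Mo by ICP-MS, allowing roughly 0.2 nmol ethylene/min per pmol. Ethane alone cannot identify the protein responsible.

The evidence for these expectations is limited, so run a pilot. Demonstrating FeV-co insertion would require a vanadium-free control and analysis of purified NifDK.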